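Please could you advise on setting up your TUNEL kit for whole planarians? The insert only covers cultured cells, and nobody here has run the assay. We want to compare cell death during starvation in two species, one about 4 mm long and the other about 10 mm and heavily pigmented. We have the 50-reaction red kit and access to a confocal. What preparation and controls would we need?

Whole planarians need mucus removal, stronger permeabilisation and longer labelling than cells, so pilot these starting conditions first. Pellettieri and colleagues (2010) describe a useful whole-mount method.

Remove mucus with 5% N-acetylcysteine in PBS for 5 minutes, then fix for 20 to 30 minutes in 4% formaldehyde with 0.3% Triton X-100. Permeabilise in 1% SDS for 20 minutes and bleach both species overnight under a lamp in 6% hydrogen peroxide in PBS with Triton. The larger species may need longer bleaching and proteinase K (10 µg/mL for 10 minutes, then refix). Wash well, label for 4 hours at 37 °C in the dark, wash again and counterstain with DAPI.

For each species, include a no-enzyme negative, a DNase I positive and a fed baseline, sampled about a week after feeding. Worms fixed 4 hours after amputation should show signal at the wound. If the DNase control labels only superficially, increase digestion or use cryosections.

Allow one 50 µL reaction for several small worms, and about two for a large one, reserving ten or so for the pilot. Count positive nuclei per tissue volume in matched regions and depths, aiming for six to ten animals per time point, which may require a second kit. Compare each species with its own baseline, since penetration will differ.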